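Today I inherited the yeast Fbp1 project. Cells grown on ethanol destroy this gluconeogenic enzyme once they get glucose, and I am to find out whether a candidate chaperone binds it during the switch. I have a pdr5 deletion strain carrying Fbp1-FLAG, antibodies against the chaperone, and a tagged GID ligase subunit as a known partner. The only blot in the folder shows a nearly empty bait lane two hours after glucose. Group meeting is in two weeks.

My first thought is to put MG-132 in every flask, since this strain allows it. But what would an empty chaperone lane then mean? Blocking the proteasome can loosen a real partner while bait and another partner come down better than ever. I could have a beautiful GID band and still be wrong. Dosing the ethanol culture equally would not save me if the drug suppresses the glucose-induced binding. I will deal with bait loss by harvesting sooner.

First I need a drug-free time course. I will grow cells on ethanol, add glucose to 2%, and sample at 0, 10, 20, 30 and 45 minutes, probing the FLAG precipitates for Fbp1, GID and the chaperone. I want an early point with detectable partner binding. Fbp1 need not be at full strength, and I can increase the culture volume.

Next I will split one culture four ways: ethanol alone, glucose alone, and each after MG-132 pretreatment, with DMSO matched throughout. The inhibitor could turn out to help this partner. If I can handle only two flasks, though, the inhibitor flasks go.

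I will break the cells cold in mild buffer with protease inhibitors and immunoprecipitate immediately. Control IgG gets lysate from glucose-fed cells. After checking that the GID subunit came down, I will subtract background from each chaperone band and divide by the Fbp1 in the same precipitate. Otherwise, falling bait could pass for falling association.

I should not oversell the worry. It comes from limited evidence on one mammalian interaction, with no proven cause, and my parallel flasks are how I learn whether it matters in yeast. If only the drug-treated samples are readable by group meeting and they show nothing, my slide will say that binding was undetected under proteasome inhibition. The chaperone stays a candidate until the paired repeat is done.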